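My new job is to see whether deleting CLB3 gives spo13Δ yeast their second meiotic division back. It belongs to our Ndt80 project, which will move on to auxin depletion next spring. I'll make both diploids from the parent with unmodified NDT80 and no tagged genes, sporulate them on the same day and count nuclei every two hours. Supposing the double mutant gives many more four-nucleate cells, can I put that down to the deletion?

Normally I'd compare single and double mutants and credit the added deletion, which can mislead when a degron is riding along. Tagged Ndt80 falls to about a tenth of normal without induction, and the tag alone lets roughly half of spo13Δ cells divide twice.

My diploids come from an untagged parent, though, and next spring's strains have no bearing on them. These two differ only at CLB3, so I need no extra strains or blots. I'll run the pair as planned and attribute a reproducible return of the second division to clb3Δ.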